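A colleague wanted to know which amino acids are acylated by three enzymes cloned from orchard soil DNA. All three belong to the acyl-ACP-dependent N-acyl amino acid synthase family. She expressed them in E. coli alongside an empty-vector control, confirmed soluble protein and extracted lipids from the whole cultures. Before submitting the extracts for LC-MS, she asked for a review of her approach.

The design suits these enzymes. A screen in supplemented lysate would come first if they were GH3-like proteins, which activate free fatty acids with ATP and can appear inactive in living cells, possibly for lack of substrate. Hers draw on acyl-ACP, a normal intermediate of the host's fatty acid synthesis, so their donor was available throughout growth. She should submit the extracts as planned, search for neutral masses equal to fatty acid plus amino acid minus 18.011, and follow up peaks that the control lacks.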